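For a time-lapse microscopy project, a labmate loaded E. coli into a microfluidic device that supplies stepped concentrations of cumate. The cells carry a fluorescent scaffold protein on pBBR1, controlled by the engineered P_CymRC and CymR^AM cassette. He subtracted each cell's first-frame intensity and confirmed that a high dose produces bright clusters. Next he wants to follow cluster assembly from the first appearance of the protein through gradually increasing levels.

Rebuild the plasmid with serine at repressor position 110 and alanine at 171 before recording more movies. Preserve P_CymRC and the codon optimization, which together with those wild-type residues give the tightest of the characterized designs.

The present repressor's S110G and A171V substitutions permit more expression without cumate and narrow the interval over which dose controls output. These properties belong to the circuit, so they follow it into a microfluidic channel. Subtracting the first frame hides protein that was already there, and the upper concentration steps may all give much the same expression.

He should check the benefit under his own growth conditions, because the evidence is limited and copy number may matter. Image the revertant, evolved and canonical circuits on the same backbone, using nonfluorescent cells to define background. Supply solvent first, then a few micromolar to about 200 µM cumate, continuing if there is no plateau.

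Verify the starting state with a western blot and a sensitive enzyme reporter. If enough leak remains to seed clusters, try a single integrated copy and retest.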